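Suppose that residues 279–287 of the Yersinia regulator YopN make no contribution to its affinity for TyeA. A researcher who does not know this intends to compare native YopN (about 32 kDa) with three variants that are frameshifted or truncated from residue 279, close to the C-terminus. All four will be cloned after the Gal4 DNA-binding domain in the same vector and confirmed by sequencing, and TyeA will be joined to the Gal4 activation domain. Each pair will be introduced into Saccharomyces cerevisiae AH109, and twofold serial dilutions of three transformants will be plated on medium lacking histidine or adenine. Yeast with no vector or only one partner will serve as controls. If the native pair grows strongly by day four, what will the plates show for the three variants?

Growth in this assay requires a YopN fusion that accumulates, enters the nucleus and binds TyeA. Strong growth of the native pair would show that the fusion arrangement works, leaving only the effects of the altered tail to consider.

One concern is that the variants might be degraded in yeast, so that missing protein would resemble lost binding. Sequencing cannot exclude this, and a frameshift can create a degradation signal. However, all the fusions share the same promoter, Gal4 domain and first 278 YopN residues, about 95% of the protein. Starting from strong growth, abundance would probably have to fall severalfold to change the score clearly. That is possible but unlikely for such a short terminal change. An anti-Gal4 blot would become important if a variant failed to grow.

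The variants may also lose the few residues beyond 287, which the supposition does not cover. These would have to supply substantial binding energy while the adjoining nine supply none, which is improbable for an extreme terminus.

All three variants should therefore grow with TyeA on medium lacking histidine or adenine by day four, to about the same dilution as native YopN, perhaps differing by one twofold step. The no-vector and single-partner controls should not grow.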